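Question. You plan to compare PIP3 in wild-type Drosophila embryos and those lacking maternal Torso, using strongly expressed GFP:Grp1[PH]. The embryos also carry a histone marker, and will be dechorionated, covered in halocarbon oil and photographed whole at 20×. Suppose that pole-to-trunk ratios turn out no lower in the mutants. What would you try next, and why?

Model answer. The design treats the position of a binding probe as a measure of its ligand, even where that ligand should be scarce. Under those conditions, weaker attachments may account for much of the image and conceal a real loss.

Here the sensor remains concentrated at the poles without Torso, and its territory can widen. It may be binding other phosphoinositides, although membrane folds or Torso-independent PIP3 could contribute. Concluding that Torso has no effect on PIP3 would be unjustified, and more photographs would repeat the bias.

I would switch to membrane-to-cytoplasm ratios in single pole buds. With embryos glued on their posterior ends, I would record stacks every 30 seconds, segment the buds in three dimensions and average their ratios per embryo. I would plot the 300 seconds up to cycle 10 metaphase and test at metaphase itself, because a decrease visible then can be missed 150 seconds sooner.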